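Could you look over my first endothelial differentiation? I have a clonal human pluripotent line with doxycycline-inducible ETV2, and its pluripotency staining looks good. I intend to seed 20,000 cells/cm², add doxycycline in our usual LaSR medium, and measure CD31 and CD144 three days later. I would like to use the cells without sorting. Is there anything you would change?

Double-positive fractions reflect the medium as well as ETV2 expression. Expect only about a third in LaSR, against four-fifths in mTeSR and upward of nine-tenths in plain DMEM/F12.

Raise your seeding to 100,000–300,000 cells/cm² for near confluence overnight. Then induce for three days using 1 µg/mL doxycycline in plain DMEM/F12. Avoid insulin, which reduces purity and is present in LaSR's Advanced DMEM/F12 base. You will lose cells, so regain them afterward in endothelial growth medium. Not every lab sees this advantage, so run a LaSR well alongside and compare by flow.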